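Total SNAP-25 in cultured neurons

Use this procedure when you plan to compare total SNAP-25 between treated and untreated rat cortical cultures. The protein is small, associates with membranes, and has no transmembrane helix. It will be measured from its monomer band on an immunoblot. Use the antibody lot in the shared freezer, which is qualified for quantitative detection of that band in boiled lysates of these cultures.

1. Check what the antibody is qualified for. Heat can erase a small membrane-associated protein's signal, as it does for native H. pylori ComFC with one antibody, so untested pairings need an unboiled comparison. Ours already measures this target in boiled lysate and needs none.

2. Add reducing SDS sample buffer to equal amounts of protein, so that lanes are comparable.

3. Boil for five minutes as usual, because unheated SDS leaves some SNAP-25 in SNARE complexes and the monomer band would underestimate the total.

4. Blot and quantify the monomer.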